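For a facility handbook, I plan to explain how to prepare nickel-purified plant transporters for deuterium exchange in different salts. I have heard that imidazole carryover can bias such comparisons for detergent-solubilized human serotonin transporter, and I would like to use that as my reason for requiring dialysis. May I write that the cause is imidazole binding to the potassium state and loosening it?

No. Write that imidazole-containing serotonin transporter samples exchange more in several regions in K+, but not appreciably in Na+, most likely through imidazole's own action. Selective binding is conjecture.

Your rule follows without it. Each measurement is the clean uptake plus a preparation shift, so:

Measured difference = true ion difference + shift in K+ − shift in Na+.

Equal carryover cancels only when it produces equal shifts, which you cannot assume for plant transporters. One peptide can also contain both a real difference and a shift. Require dialysis into each buffer as a precaution, and interpret the differences left afterward.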